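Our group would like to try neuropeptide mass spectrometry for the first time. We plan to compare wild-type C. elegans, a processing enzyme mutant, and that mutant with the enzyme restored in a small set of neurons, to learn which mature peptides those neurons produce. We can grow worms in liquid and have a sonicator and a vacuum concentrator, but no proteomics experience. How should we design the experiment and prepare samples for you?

Start with a wild-type versus mutant pilot, then run four independent cultures per genotype, processed in parallel, for label-free LC-MS/MS. Look for peptides that fall in the mutant and recover on rescue. A few neurons may contribute little to whole-worm extracts, so absence won't be informative. Use an integrated rescue line, since arrays get lost in bulk culture.

If your enzyme is a proprotein convertase, it may act only locally, but could also be secreted and process other cells' precursors. Check with a line expressing it in a tissue that normally lacks it, such as muscle. Peptides that also recover there can't be assigned to your neurons by rescue alone.

Grow synchronised worms to the same stage, aiming for about 0.5 mL of packed animals per sample. Remove bacteria by sucrose flotation and washing, finish with water, and snap freeze.

Add ten volumes of ice-cold methanol, water and acetic acid (90:9:1) directly to the frozen pellet to stop proteolysis and precipitate large proteins. Sonicate on ice in short bursts until the worms look broken under a microscope, or grind them in liquid nitrogen if they resist. Spin at about 15,000 g for 15 minutes at 4°C, then evaporate the methanol from the supernatant without heat. Make up to 1 mL with 0.1% formic acid, remove lipids with hexane, and freeze the aqueous layer at −80°C. Send it on dry ice, and arrange C18 desalting with us.

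Use low-binding tubes, avoid detergents, and don't digest with trypsin. Tell us which enzyme is missing so we can search for its processing intermediates alongside amidated and pyroglutamate forms.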